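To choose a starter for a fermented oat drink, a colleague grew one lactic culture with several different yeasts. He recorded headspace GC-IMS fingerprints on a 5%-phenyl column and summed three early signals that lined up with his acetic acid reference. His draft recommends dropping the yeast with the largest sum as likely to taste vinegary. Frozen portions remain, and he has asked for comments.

He may be discarding a fruity or buttery starter. On some instruments, ethyl acetate and diacetyl together reproduce the acid's three signals, while the acid can remain invisible at around 700 mg/L. The evidence is limited to dairy and is inconsistent across laboratories, so he needs to test it in oats.

I would ask for individual runs of both aromas, the acid and ethanol. Above all, he should assay acetic acid in the frozen portions, then measure a yeast-free oat ferment brought to at least the highest acid level at the same pH. If that control lacks the signals, his sum is probably not measuring acid. He should rank the starters by the assay and tentatively rename only signals that match an aroma standard, noting overlaps and checking by GC-MS if possible.

If diacetyl shares a position with the acid, a drift tube near 120 °C may part them, provided his instrument allows it. A polar column is the alternative. Either change requires fresh standards and an ethanol-rich sample to confirm separation.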